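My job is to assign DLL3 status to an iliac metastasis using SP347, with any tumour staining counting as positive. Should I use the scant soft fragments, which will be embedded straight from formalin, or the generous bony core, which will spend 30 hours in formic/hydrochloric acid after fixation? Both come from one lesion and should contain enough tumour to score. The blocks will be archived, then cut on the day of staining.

Antigen fading on stored slides needn't concern me, since the sections will be fresh.

What matters is that the larger sample gets an aggressive extra treatment. Processing that damages a specimen can introduce signal as well as remove it, and a yes-or-no threshold offers no protection against either. With the core, I could miss faint expression or declare a negative tumour positive. Having more cells would correct neither error.

I'll use the fragments. A day or two in formic/hydrochloric acid can weaken genuine SP347 staining and create membranous staining in negative cells. The evidence is limited to cell lines and the cause is unknown, but that is enough to withhold a call. I'll look for granular cytoplasmic staining and record membranous staining separately. If the core is ever stained and shows membranes alone, I'll mark it indeterminate and let the fragments decide the status.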